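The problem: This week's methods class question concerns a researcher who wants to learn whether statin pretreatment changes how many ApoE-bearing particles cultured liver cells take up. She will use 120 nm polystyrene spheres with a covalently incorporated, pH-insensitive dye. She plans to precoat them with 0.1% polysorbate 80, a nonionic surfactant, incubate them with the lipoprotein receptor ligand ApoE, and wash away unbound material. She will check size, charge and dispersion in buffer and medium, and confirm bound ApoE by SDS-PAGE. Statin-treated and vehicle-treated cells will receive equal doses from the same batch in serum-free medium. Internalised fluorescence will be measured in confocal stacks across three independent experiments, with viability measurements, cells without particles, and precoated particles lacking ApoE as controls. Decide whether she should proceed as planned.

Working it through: My first worry is the surfactant, which could injure membranes or keep ApoE off the spheres. A 0.1% solution is about 1 mg/ml, but two washes that each leave a fiftieth behind would bring the free material below 1 µg/ml, well under the level where I would expect damage. She also measures viability. As for competition at the surface, I know as background that polysorbate 80 coatings tend to favour ApoE adsorption, and her gel will show whether it happened here.

Could the coat be replaced once it reaches the cells? Medium with 10% serum would supply several milligrams of competing protein per millilitre, but hers is serum-free. Liver cells secrete their own proteins, including ApoE, though probably only micrograms per millilitre in total over a few hours. That might raise uptake of the particles lacking ApoE and narrow the contrast, but she would see that uptake in her control.

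Next I wonder whether removing serum erases the statin effect, since both can raise LDL receptor levels. New receptors accumulate over many hours, whereas existing ones cycle in ten to twenty minutes. The pretreated cells have a head start, so in an ordinary uptake incubation, internalisation should outrun any catching up by the vehicle cells. Even a saturating particle dose should preserve the difference, because maximum uptake still scales with receptor number. Statins could also change endocytosis generally, but the particles without ApoE let her separate that from a ligand-dependent effect.

That leaves whether fluorescence tracks particle number. At 120 nm, spheres sharing an endosome cannot be counted individually, but their summed intensity serves for a relative comparison. The dye should neither leach nor dim with acidification, and confocal stacks can reasonably distinguish the surface from the interior of cells several micrometres thick. Clumping would change delivery, but she checks dispersion in medium and doses both groups from one batch.

None of these objections survives her design, and I am fairly confident it will answer her question. She should proceed as planned.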